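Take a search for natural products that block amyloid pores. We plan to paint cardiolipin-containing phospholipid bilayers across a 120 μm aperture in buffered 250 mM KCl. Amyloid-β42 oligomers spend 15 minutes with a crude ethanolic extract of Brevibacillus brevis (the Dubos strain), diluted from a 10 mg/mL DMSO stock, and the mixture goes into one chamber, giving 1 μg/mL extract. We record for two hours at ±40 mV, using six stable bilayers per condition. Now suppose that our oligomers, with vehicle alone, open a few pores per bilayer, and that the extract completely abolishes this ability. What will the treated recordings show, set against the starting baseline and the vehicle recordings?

If the amyloid pores are gone and nothing else conducts, I would expect a flat trace at baseline. So I need to ask what else enters the chamber. The DMSO comes to about 0.01%, which is far too little to matter and is present in the vehicle anyway.

The extract worries me more. A typical crude extract at 1 μg/mL might leave a bilayer intact, but the Dubos strain of Brevibacillus brevis is the classic producer of tyrothricin, a mixture of linear gramicidins and tyrocidines that dissolves well in ethanol. Gramicidin forms channels that conduct potassium, and tyrocidines disrupt membranes.

Would there be enough? If gramicidin were only 0.1% of the extract, I would have 1 ng/mL, or roughly 0.5 nM, and picomolar concentrations already give channels in planar bilayers. Each would carry roughly half a picoamp to one picoamp under these conditions, so hundreds or thousands would swamp a few amyloid pores. Addition to one chamber could slow the onset, because the channel needs a monomer in each leaflet, but I would expect enough to cross during two hours. Nor would I count on the oligomers soaking up nearly all of it.

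I therefore expect the treated recordings to rise well above the starting baseline and probably above the vehicle recordings, even with amyloid pore formation completely abolished. Small steps may appear first, merging into a large, noisy current at both polarities, and some bilayers may break. A successful inhibitor would look ineffective or even seem to enhance the pores. I would run extract alone at the same dose, checking for gramicidin's characteristic cation selectivity, and then fractionate away the gramicidins and tyrocidines. Only fractions that are electrically silent on their own can be scored for blocking amyloid pores, because this background would be too large and variable to subtract.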